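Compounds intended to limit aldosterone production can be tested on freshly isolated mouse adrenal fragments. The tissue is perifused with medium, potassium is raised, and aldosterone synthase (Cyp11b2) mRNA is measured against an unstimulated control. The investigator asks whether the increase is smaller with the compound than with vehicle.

Take the glands from female mice. Moving from 3 to 5 mM K+ for 90 minutes approximately doubles their Cyp11b2 mRNA. Males, often preferred because they have no estrous cycle, yield fragments with no detectable induction under these conditions, so even an effective inhibitor can look inactive. Feed a potassium-deficient diet (below 0.02%) the night before, a customary step whose necessity is untested. Confirm a roughly twofold rise with vehicle before judging any compound. The evidence in males is limited, and can be checked by running both sexes and analyzing them separately.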